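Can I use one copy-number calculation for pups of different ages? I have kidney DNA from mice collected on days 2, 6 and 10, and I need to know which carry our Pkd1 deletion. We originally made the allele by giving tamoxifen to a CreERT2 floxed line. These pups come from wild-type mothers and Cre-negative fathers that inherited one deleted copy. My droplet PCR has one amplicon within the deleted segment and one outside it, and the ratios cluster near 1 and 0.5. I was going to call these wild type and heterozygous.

Yes, use the same calculation for all of them.

Age becomes a concern when deletion has to happen in the pup, after tamoxifen arrives through the mother's milk. Measured kidney deletion can then drop steeply with later induction, to around 1% after the first week. That design needs a measurement for each induction day and a calibrated junction assay, partly because excised DNA can persist as circles that look undeleted.

Your pups received an already deleted allele from their fathers. A carrier has had it in every cell since conception, so there is no induction efficiency to vary and no excision in the kidney to leave circles. This is ordinary genotyping.

1. Run both amplicons in duplex with about 100 ng of DNA per 25 µL. Include known wild-type DNA, DNA from a carrier father and a no-template control.

2. Check that positive and negative droplets separate cleanly, and take the Poisson-corrected concentration of each amplicon.

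3. Divide the inside concentration by the outside concentration to get R. Do the same for the wild-type control to get R0.

4. Calculate intact copies per diploid genome as 2 × R/R0.

5. Call values near two wild type and values near one heterozygous. Repeat any sample that falls well between the clusters, checking for poor DNA or mixed tissue.

6. Compare the totals with the cross. About half the pups should be carriers, although individual litters will vary by chance.

The two genotypes differ by 0.5 in the normalized ratio, while typical scatter is only a few hundredths. One good well per pup will normally be enough, and you can report the calls from all three collection days together.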